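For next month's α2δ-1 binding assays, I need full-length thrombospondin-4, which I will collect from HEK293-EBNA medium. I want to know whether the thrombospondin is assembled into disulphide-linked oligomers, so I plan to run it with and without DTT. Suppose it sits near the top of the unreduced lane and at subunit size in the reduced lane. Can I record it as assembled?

This pattern arises when disulphides hold subunits together in SDS and DTT lets them separate. I would distrust a downward shift if I were judging cleavage of soluble truncated human α2δ-1 from these cells. That protein drops about 20 kDa, for unknown reasons, while mostly uncleaved, so it needs a C-terminal blot and paired intact masses.

But the protein in these lanes is a thrombospondin, whose faster migration really does reflect chain separation. I'll run the ordinary gel and, if that pattern appears, record disulphide-linked oligomers.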